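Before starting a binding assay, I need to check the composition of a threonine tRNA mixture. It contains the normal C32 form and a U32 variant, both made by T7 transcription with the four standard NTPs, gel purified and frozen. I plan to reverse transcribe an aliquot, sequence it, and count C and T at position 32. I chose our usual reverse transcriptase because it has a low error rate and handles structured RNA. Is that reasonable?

Yes, go ahead with your usual enzyme. General fidelity is a sensible guide for this sample.

Position 32 needs more thought when threonine tRNA comes from cells or has been exposed to a suitable methyltransferase. It may then carry m³C, which can stop reverse transcription or appear as T. Ordinary error rates do not predict that behavior. ProtoScript II, for example, reads through m³C while miscopying it heavily, so a methylated C could be mistaken for your variant.

Your molecules were transcribed from standard nucleotides and went straight through purification to the freezer. They contain no m³C, so a T call at that position means U in the RNA, apart from a small background of copying and sequencing errors. You have no need for demethylation or an enzyme screen.

Heat the RNA with the primer, anneal, and follow the manufacturer's conditions for structured templates. Keep PCR cycles modest, filter out poor base calls, and estimate the variant fraction as T / (C + T) among reads covering position 32.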